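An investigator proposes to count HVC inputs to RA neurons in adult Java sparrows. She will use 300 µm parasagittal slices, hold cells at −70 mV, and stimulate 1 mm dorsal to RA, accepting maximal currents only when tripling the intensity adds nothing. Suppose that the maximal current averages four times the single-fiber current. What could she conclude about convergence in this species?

One might suspect that the shocks were too weak, but the tripling criterion shows that the response had reached its plateau.

A plateau, however, accounts only for fibers still connected, and this tract is being sampled in a plane never shown to contain it. Wherever a pathway veers out of a slice, the excluded portion falls silent at every stimulus strength.

She could conclude that cells receive at least about four inputs on average, assuming linear summation. She could not conclude that convergence is sparse in Java sparrows, because a richly innervated cell with most of its afferents cut would give the same ratio.

There is a specific reason for doubt. In the related zebra finch, limited evidence indicates that straight parasagittal slices lose HVC-to-RA connections that oblique slices preserve. The axons probably depart from the plane even though the nuclei are nearly equidistant from the midline. Whether Java sparrows share this needs testing. She should cut one hemisphere flat and set the other on a slope of about 26°, medial face attached and dorsal side down. Higher maximal currents with similar single-fiber currents would show that four was an undercount. If there is no gain, she should confirm the tilt direction and explore neighboring angles, then make her counts in the plane with the greatest maximal current.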